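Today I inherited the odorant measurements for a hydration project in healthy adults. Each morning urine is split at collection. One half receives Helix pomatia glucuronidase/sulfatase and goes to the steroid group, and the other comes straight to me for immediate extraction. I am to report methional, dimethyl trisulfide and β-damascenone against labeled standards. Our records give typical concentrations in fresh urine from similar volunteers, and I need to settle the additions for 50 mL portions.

Ordinarily I would match each spike to the known fresh-urine level, which falls short when the measured portion has been digested with snail enzyme. That treatment can lift these three odorants ten- to thirtyfold despite their lack of an obvious conjugation site. Here, though, only the steroid group's half meets the enzyme, so our records apply to mine. I will use concentration × volume, which gives 10 ng of standard for 0.2 µg/L in 50 mL, and calibrate analyte-to-standard ratios from 1:5 to 5:1 as usual.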